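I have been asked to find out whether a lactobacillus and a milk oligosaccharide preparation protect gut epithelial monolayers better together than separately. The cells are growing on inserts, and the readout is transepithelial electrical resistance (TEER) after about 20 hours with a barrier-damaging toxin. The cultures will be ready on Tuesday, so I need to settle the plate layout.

Normally I would add 10⁸ cfu/mL, but overnight synergy can vanish above 10⁷. I'll center on 10⁵ and test tenfold steps from 10³ to 10⁸, with and without oligosaccharides, plus oligosaccharides alone, all under toxin. I'll keep the inoculum where combined protection most exceeds the separate effects added together. Toxin-free TEER cannot guide me, because overdosed monolayers can look healthy until challenged. Nor can acidity, since protective cultures may reach pH 5. The evidence for 10⁵ is narrow, so I'll confirm my own peak in a fresh run.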